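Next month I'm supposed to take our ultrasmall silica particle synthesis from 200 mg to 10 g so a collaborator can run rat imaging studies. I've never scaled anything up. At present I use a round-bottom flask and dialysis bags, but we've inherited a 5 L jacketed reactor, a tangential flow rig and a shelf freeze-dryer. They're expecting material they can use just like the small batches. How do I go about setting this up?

Scale in stages, making 1 g, then 3 g, then 10 g, with concentrations, temperature and reagent ratios unchanged. Check volume first: if fifty times your recipe exceeds about 4 L, pool several runs. Mixing controls nucleation, so add silane quickly near the impeller, rehearsing with dye beforehand.

For tangential flow, start with a 10 kDa membrane, confirm solvent compatibility and particle retention, and wash with eight to ten volumes.

Skip freeze-drying unless you already dry them, since it can aggregate silica irreversibly. Ship a sterile-filtered, refrigerated suspension. If powder is essential, trial a few vials with 5 to 10% trehalose.

Compare size, zeta potential and imaging signal against a small batch before pooling. Ultrafiltration may remove the smallest particles, slowing clearance near the renal threshold (6 to 8 nm). Light scattering can miss this, so size by Taylor dispersion and have your collaborator recheck blood clearance before fixing imaging times. Clean the inherited equipment, fit a new membrane and test endotoxin on your first run.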